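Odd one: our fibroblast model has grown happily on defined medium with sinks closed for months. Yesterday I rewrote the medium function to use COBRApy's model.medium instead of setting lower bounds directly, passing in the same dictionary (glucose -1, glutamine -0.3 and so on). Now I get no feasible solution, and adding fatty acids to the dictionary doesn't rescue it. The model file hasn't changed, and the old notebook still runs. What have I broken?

You've hit a difference in sign convention: model.medium takes positive uptake limits, whereas lower bounds use negative numbers for uptake. Passing -1 for glucose sets its lower bound to +1, which forces the model to secrete glucose. The same happens to every nutrient in the dictionary, so the problem is infeasible, and adding fatty acids the same way only adds more forced secretion.

Reload the model to clear those bounds, then use `model.medium = {r: abs(v) for r, v in medium.items()}`, substituting your dictionary's name. The glucose exchange should now have a lower bound of -1. If any entries were deliberately positive to force secretion, such as lactate, leave them out and set their bounds afterwards.

If it still fails or the growth rate differs, check these in order:

- Assigning model.medium closes uptake through every exchange that you don't list. Your old function may have left oxygen, water, protons, phosphate and other ions open by default, so add them with their previous limits.
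- The rewrite may have dropped other steps, such as closing sinks or setting secretion limits. Keep those as explicit bounds, because model.medium is meant for exchange uptake. Open sinks would show up as suspiciously high growth.
- Editing an entry in place, as in `model.medium[r] = 1`, does nothing because you are changing a copy. Edit the dictionary and then assign the whole thing back.

Your working notebook gives you the quickest check. Run the old setup on one fresh model and the new function on another, then print every reaction whose bounds differ. Once that list is empty, the same objective should give the same growth rate. You can also read model.medium from the working version and save it as your new dictionary, since it already has the right signs and includes the uptakes that were open by default.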